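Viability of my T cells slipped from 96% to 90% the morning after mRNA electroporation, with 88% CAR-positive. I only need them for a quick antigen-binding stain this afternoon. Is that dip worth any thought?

No, a drop from 96% to 90% is normal the morning after electroporation, and with 88% CAR-positive you have a good preparation. This afternoon is also good timing, since expression from mRNA is usually high during the first day and fades over the next several.

Go ahead with the stain, including a viability dye because dead cells bind reagents nonspecifically. If you have mock or untouched cells, stain them alongside to set the negative gate.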